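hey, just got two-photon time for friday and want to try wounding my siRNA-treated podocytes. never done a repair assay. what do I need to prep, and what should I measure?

Measure FM1-43 entry after a laser wound. Fluorescence levels off when a cell reseals and keeps climbing when it doesn't.

Prepare knockdown and nontargeting control cells in glass-bottom dishes, ideally 48 to 72 hours after transfection on Friday, with spares for tuning and confirming knockdown. Bring HEPES-buffered saline with 2 mM calcium, plus a calcium-free version with 1 mM EGTA as your failed-repair control. Apply that one just before imaging, since podocytes may detach. Use about 2.5 µM dye (FM4-64 if your cells express GFP), left in throughout, at 37°C.

Ask the facility for starting power at around 800 to 850 nm. Target a 1 to 2 µm spot at the cell edge and adjust until controls reseal with calcium but keep filling without it. Bubbles mean too much power. Then lock the settings, keeping gain low enough that the brightest cells don't saturate.

Record five baseline frames, then every one to two seconds for three minutes. Aim for 10 to 15 cells per condition, alternating dishes and replacing each after about 30 minutes because the dye gets endocytosed.

Plot background-subtracted fluorescence change over baseline, and compare area under the curve and the fraction still rising at the end. Treat Friday as a pilot, then repeat with three independent transfections.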